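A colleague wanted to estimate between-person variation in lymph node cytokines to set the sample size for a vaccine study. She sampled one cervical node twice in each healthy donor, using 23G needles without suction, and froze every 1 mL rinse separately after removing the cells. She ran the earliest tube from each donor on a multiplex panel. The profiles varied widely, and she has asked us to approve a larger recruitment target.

Every assayed tube came from a first pass. These tend to recover protein poorly and unevenly, which matters after roughly hundredfold dilution, so her variance may partly reflect sampling. Before expanding recruitment, she should assay each second pass's first flush, even if it looked bloody. To check carryover, she should fill an identical needle with the donor's finger-prick blood, flush it with 1 mL of PBS, and process it alike. Because support for this preference is limited, she should compare abundance and donor agreement across passes, then calculate sample size from the pass she adopts.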